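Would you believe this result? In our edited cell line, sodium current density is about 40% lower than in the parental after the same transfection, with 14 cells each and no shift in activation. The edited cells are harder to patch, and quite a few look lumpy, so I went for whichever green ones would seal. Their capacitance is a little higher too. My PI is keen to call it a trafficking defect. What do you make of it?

I believe you measured a difference, but I wouldn't yet attribute it to the edit or call it a trafficking defect. My first concern is selection: you sampled the parental cells fairly freely, but only the edited cells that would seal. Those could be the low expressers, especially if heavy expression makes an already fragile line sicker.

Capacitance comes next. A 20% increase alone lowers density by about 17%, so plot raw peak current against capacitance for every cell. Similar currents in bigger cells would tell a different story. If the lumps are blebs, the cells may also be stressed or have an altered cortex. Check series resistance and leak in both groups too.

Unchanged activation doesn't exclude a gating effect. A negative shift in steady-state inactivation could easily cost 40% when holding at -80 or -90 mV, so compare currents after a sustained hold at -120 mV, at a fixed time after break-in. That is the quickest useful experiment. The same transfection also needn't give the same expression in two lines, so compare GFP intensity by flow cytometry and total channel by western blot.

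For the repeat, get both lines looking healthy with gentle lifting and overnight recovery. If blebs persist, try replating both in conditioned medium, since fresh medium can provoke blebbing in the occasional edited line. Record them interleaved, blinded as far as their appearance allows, choose cells within a preset brightness range, and log every failed attempt. That still selects on expression, so density alone can't measure trafficking. Use at least three independent transfections and compare by transfection, since 14 cells from one or two are weak replication. A rescue or a second independent clone would tie the effect to the edit.

If the deficit survives, do surface biotinylation or stain an extracellular tag. Less surface channel relative to total would support altered trafficking, whereas normal surface levels would suggest channels that are present but conducting less. For now, I'd tell your PI that current density is lower in the edited cells you could record, and that the mechanism is open.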